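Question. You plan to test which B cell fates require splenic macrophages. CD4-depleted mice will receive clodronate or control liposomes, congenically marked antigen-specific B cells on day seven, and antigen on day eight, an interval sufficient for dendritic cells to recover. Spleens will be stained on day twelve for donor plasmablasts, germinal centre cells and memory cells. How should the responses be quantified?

Model answer. The familiar objection is that clodronate also kills dendritic cells, but the schedule allows for their return.

The design still equates a treatment's whole effect with the loss of one function. Whenever an intervention touches something else that feeds the readout, that contribution is misassigned, and excluding one side effect does not exclude others. Ranolazine blocks a sodium current and should shorten the electrical impulse of mouse heart cells, yet it lengthens it, probably through other currents.

Here, responder numbers may also depend on how many B cells the spleen holds. Clodronate can leave that pool profoundly reduced even on day twelve, for unknown reasons. If donors shrink with it, a threefold loss makes unaffected subsets look threefold impaired, and every fate seems to need macrophages.

Because this loss is not seen in every laboratory, first count total B cells per spleen with beads, including CD138-positive cells with reduced CD19, and report the totals separately. If they fall, compare 100 × donor subset events ÷ total B cell events for each mouse. Include unimmunized recipients of both treatments: similar donor frequencies support this normalization, whereas similar absolute donor numbers favour counts. Claim a selective requirement where a subset falls both after normalization and as a share of donor cells.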